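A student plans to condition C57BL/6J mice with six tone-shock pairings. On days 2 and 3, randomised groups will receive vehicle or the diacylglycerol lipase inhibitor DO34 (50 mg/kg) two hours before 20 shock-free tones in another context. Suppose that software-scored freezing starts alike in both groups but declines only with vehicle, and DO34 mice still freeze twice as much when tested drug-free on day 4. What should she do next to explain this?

The obvious reading is that DO34 impairs extinction by reducing synthesis of the endocannabinoid 2-AG. Both groups were conditioned before treatment, but only the vehicle group learned to stop freezing.

Could DO34 simply make mice freeze, through anxiety or reduced movement? If so, they should freeze more from the first tones, when the drug has already had two hours to act, and the gap should shrink after dosing stops. Instead, the groups start alike and still differ twofold on day 4. Some enzyme inhibition could linger, but it is implausible that this would double freezing directly when the full dose did not raise it. General anxiety is therefore a poor explanation and does not need its own series of experiments.

Her next step should be to establish the mechanism. She can measure 2-AG in the amygdala and medial prefrontal cortex at the time of training, and compare DO34 with DO53, a related control compound that shares several off-targets but spares diacylglycerol lipase. She can then locate the effect by local infusion or adult deletion of diacylglycerol lipase alpha, starting with the basolateral amygdala, and test whether a low dose of a CB1 agonist restores extinction.

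The result stands as impaired extinction, and her working hypothesis should be that 2-AG made during the unshocked tones acts on CB1 receptors to permit the new learning.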